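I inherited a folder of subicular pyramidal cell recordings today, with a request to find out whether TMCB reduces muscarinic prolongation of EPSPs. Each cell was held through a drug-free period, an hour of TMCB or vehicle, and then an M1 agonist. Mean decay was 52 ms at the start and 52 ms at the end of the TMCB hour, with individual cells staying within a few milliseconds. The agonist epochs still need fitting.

A rushed analysis could mistake a ceiling for a block if the CK2 inhibitor had already stretched the EPSPs, as these drugs can do independently of SK channels. I would then need apamin-sensitive current measurements. But these cells stayed at 52 ms through the full exposure, so normalization conceals no shift.

I'll divide agonist decay by pre-agonist decay and compare TMCB with vehicle, giving a confidence interval for the difference. Labs disagree about these inhibitors' effects, so I'll plot the raw time courses for anyone using my figure to check.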